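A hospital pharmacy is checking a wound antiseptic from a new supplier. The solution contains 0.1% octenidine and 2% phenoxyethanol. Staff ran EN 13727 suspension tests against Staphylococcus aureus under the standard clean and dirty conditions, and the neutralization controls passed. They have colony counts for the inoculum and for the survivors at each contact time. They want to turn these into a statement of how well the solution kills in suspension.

Survivor counts depend on the starting number of cells, the contact time and the amount of active agent left available by the organic load.

That last quantity causes trouble with dilute hypochlorite or hypochlorous acid. Protein fragments in exudate probably consume chlorine more readily than intact albumin does, while erythrocytes can quench too much, so those rinses need a load containing peptides. This solution is octenidine with phenoxyethanol, and it has no active chlorine to lose. Its killing is largely insensitive to the choice among these loads, so the existing counts can be analyzed as usual.

1. Convert colonies to CFU/mL using the plated volume and all dilutions, including neutralization.
2. The inoculum made up one tenth of the mixture, so divide its concentration by ten to obtain N0.
3. With N survivors per mL, the surviving fraction is N/N0. The log reduction is therefore log10(N0) − log10(N).
4. Where counts fall below the counting limit, give the reduction as a lower bound.

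Report the clean and dirty results at each contact time against the standard's requirement. No additional load is needed.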